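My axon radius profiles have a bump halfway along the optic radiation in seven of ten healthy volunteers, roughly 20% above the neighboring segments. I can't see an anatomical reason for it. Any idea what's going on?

My best bet is a change in what the voxels contain. Halfway along, the optic radiation becomes a thin sheet beside the ventricle, between the tapetum and neighboring association fibers. The estimate is heavily weighted toward the largest axons, so a changing mixture of bundles can produce a bump without any axon widening. It could even be your purest stretch of optic radiation, with the segments on either side diluted by finer fibers.

Next I'd suspect the ventricle itself. CSF contributes essentially nothing at high b, but partial volume lowers the tissue signal, and Gibbs ringing or slight misregistration between shells can distort the decay. Noise is the third candidate, because SNR drops deep in the brain. An uncorrected Rician floor usually lowers the radius, while overcorrection raises it. Finally, too few directions can make the powder average depend on fiber orientation, especially in a straight, coherent segment at very high b.

The quickest test is to map the bump back into each person's native space and overlay it on the b = 0, color FA and noise maps, comparing the seven with the other three. Then recompute the profiles using medians from the tract core, excluding voxels within one or two voxels of the ventricle. Count failed or zero-radius fits per segment too, since silently dropping them inflates the average.

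If the bump hugs the ventricle and disappears, keep the tighter mask and check Gibbs correction and alignment between shells. If it follows SNR, refit with a spatially varying noise estimate taken before denoising. If it changes between two evenly distributed halves of your directions, suspect sampling or noise, and try a spherical harmonic estimate of the powder average. If it survives all that and coincides with a change in secondary fiber populations, bundle composition is the likely explanation.

In that case, report it as a local feature of apparent radius and compare people at matching anatomical landmarks, since a whole-tract mean would hide it.

If nothing explains it, thick glial processes are a possible but unproven cause. Where fibers are coherent and segment SNR is around 100, compare your radius with one from the spherical variance (the second-order harmonic norm) of the same two or more high-b shells. A gap at the bump that no plausible parallel diffusivity closes suggests unmodeled signal, though glia can raise both estimates.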